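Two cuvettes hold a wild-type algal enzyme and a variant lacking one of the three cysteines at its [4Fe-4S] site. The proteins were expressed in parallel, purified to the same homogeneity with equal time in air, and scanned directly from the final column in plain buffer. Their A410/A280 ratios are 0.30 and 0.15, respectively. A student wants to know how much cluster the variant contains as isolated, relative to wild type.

Absorbance can conceal a ligand defect when proteins have been reconstituted, because excess iron and sulfide may refill a weakened site. These samples went directly from column to cuvette. No refilling step occurred, so the ordinary comparison applies.

Let c be protein concentration, l the path length and f the fraction carrying a cluster. The cluster supplies the visible absorbance, so the Beer-Lambert law gives:

A410 = ε410 × f × c × l

Absorbance at 280 nm approximately tracks total protein:

A280 ≈ ε280 × c × l

Dividing removes concentration and path length:

A410/A280 ≈ f × ε410/ε280

If both proteins have similar extinction coefficients, these cancel when the two ratios are compared:

f(variant)/f(wild type) ≈ 0.15/0.30 = 0.5

The student can report that the variant contains about half as much cluster per protein as wild type when isolated. The estimate is approximate because the cluster also absorbs at 280 nm, and it assumes the same cluster type in both samples. The two spectra in hand are sufficient for this estimate.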